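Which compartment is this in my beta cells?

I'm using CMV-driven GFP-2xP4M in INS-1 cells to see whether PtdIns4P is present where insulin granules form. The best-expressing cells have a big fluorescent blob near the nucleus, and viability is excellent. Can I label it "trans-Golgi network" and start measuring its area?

Check first that the sensor hasn't rearranged the cells. P4M binds tightly, and a highly expressed tandem version should be especially good at tying up PtdIns4P. In Toxoplasma, strong P4M expression can generate a convincing Golgi lookalike made of undersized vesicles full of secretory cargo, while the parasites keep growing normally. That doesn't establish the same effect in INS-1 cells, but it shows why location and viability are insufficient.

Stain proinsulin, insulin and a trans-Golgi marker in sensor-free cells, sensor-expressing cells and cells with a non-binding mutant. Score the cargo pattern with GFP hidden, across three independent transfections. Proinsulin normally concentrates near the Golgi, so look for a departure from the sensor-free pattern. Merely losing the green blob with the mutant won't tell you whether the structure was there beforehand.

Then switch to a single domain, preferably a weaker binder such as GOLPH3. Bin cells by total GFP and measure only where cargo matches the controls. Call the signal trans-Golgi if it overlaps your marker in those cells, and report any extra cargo clumps as sensor-induced.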